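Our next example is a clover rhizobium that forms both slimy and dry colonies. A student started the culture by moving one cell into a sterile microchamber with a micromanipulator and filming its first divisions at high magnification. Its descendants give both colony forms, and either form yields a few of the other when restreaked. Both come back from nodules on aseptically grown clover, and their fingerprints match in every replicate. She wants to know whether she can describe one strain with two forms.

Plates like these arise either when one strain switches appearance or when two organisms stick together and found colonies jointly. Streaking and nodule passage cannot tell those apart. Had she started from a picked colony, we would vortex it at top speed for five minutes with sodium deoxycholate and see whether the descendants bred true. But she watched her culture grow from one cell, so no partner was carried along, and the matching fingerprints agree. She can go ahead and describe a single dimorphic strain.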